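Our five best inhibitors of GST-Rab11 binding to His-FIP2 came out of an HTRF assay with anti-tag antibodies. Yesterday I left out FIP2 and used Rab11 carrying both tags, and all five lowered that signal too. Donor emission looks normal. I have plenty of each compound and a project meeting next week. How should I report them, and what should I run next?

Most people would write them off as artefacts, but your control contains Rab11 and may respond to real Rab11 binders. Report them as provisionally retained.

Match the dual-tagged Rab11 signal to the primary assay, then run dose responses alongside His-GST at the same protein concentration, with identical antibodies and buffer. Reject compounds that inhibit His-GST near their primary potency. Wherever it stays flat, measure binding to GST-free Rab11 by SPR or thermophoresis. Support for this pattern is limited, and aggregation could also cause it, so claim no specific inhibition yet.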